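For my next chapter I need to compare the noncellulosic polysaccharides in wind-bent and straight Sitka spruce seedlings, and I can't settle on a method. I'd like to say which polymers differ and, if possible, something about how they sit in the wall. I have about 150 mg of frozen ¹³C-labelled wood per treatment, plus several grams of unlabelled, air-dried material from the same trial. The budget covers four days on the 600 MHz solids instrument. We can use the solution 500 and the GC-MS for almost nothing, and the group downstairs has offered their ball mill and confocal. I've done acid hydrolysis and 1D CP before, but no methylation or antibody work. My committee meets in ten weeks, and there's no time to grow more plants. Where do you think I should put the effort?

I'd identify the polymers using the unlabelled wood, and save the 600 for how they sit in the wall. If bending produced compression wood, expect more galactan and less galactoglucomannan.

1. In weeks 1 to 3, check sections for compression wood by lignin autofluorescence on the confocal. Prepare destarched, alcohol-insoluble residue from about five seedlings per treatment, separating the two sides of bent stems if possible. Hydrolyse 5 mg portions in 2 M TFA at 121 °C for an hour and run alditol acetates by GC-MS, with inositol as internal standard. TFA largely spares crystalline cellulose.

2. In weeks 3 to 5, ball mill the residue with cooling breaks, swell about 50 mg in 4:1 DMSO-d6/pyridine-d5, and run HSQCs on the 500. These help assign the sugars to polymers and show mannan acetylation, though the integrals are only comparative.

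3. Around week 6, split the four days on the 600 between your labelled samples (book now). Pack 30 to 50 mg, depending on the rotor, hydrated and cut with a razor, because drying and milling alter polymer contacts. Run CP and direct polarisation with 2 s and roughly 30 s delays to compare mobility, then a refocused CP INADEQUATE for assignments. Xylan C4 near 82 ppm indicates the flattened form that binds cellulose. Finish with CP spin diffusion (PDSD) spectra at 30 ms for assignments and 1 s for proximity to cellulose.

   Compression wood galactan can be rigid and disordered, so INADEQUATE may resolve it poorly. Your spruce may differ, but if the 2 s spectrum lacks sharp galactan peaks, assign it from 30 ms slices at galactose C4 (78.5 ppm for 4-linked, 69.5 ppm for terminal). Subtract matching slices from opposite wood (or straight wood, failing that), scaled on cellulose at 89 ppm.

4. Keep weeks 7 to 10 for analysis and writing. With one rotor per sample, the solids comparison is descriptive, so your statistics will come from the sugars.

Methylation analysis is better if you need branching patterns, but I'd only attempt it now with an experienced helper. The easier addition, and a good fallback if the HSQCs disappoint, is LM5 antibody labelling to locate the galactan, which takes about a week.

Run the sugars first, since they tell you which peaks deserve your four days.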